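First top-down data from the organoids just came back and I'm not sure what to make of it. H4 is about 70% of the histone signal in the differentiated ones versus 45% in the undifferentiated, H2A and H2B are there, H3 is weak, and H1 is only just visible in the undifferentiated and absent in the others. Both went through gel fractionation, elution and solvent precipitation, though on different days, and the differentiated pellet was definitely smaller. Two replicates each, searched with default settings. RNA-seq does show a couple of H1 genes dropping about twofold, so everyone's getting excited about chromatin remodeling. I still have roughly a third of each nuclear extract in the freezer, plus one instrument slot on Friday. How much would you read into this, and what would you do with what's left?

I wouldn't call this remodeling yet. Core histones should be roughly equimolar, so dominant H4, weak H3 and a smaller pellet suggest selective prep losses, confounded with processing day. Was the solvent acetone? From basic SDS eluates, it can favor H4 and lose H1. H1 was already near the detection limit, and twofold lower RNA wouldn't explain its disappearance.

Before Friday, run a little of each untouched extract on a gel and blot for H1, H3 and H4. If H1 is comparable, the prep is responsible.

Process the rest together, precipitating the eluates with 25% trichloroacetic acid, which retains H1, and using cold acetone only to wash the pellet. Urea washes on 3 to 10 kDa spin filters are an alternative. Either way, first check each histone's recovery with commercial histones at your load. Keep a reserve, and alternate conditions on Friday.

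Meanwhile, search the existing data allowing N-terminal acetylation and multiple modifications, and inspect the raw spectra for H1, H3 and +98 Da acetone adducts. Any surviving difference needs more biological replicates.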